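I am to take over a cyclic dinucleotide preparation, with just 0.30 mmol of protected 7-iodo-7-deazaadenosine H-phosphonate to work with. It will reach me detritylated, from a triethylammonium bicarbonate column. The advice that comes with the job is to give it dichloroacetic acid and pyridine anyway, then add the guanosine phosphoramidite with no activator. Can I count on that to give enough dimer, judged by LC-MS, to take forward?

Yes, I can expect usable coupling. For this very salt, the treatment improves solubility in acetonitrile and lets the reaction go without added activator, probably because pyridinium dichloroacetate stays behind and does that job. Skipping it is what would cost me my supply, since the untreated salt couples poorly even with additional pyridinium trifluoroacetate or with ethylthiotetrazole. The acid it saw during detritylation stops counting after the bicarbonate column.

At my scale, I need 3.6 mL of dichloromethane, 3.0 mmol of water and about 2.7 mmol of dichloroacetic acid, delivered at 6% in dichloromethane. That stirs for 10 minutes before I add about 5.4 mmol of pyridine. I will concentrate it, chase it three times with anhydrous acetonitrile, and leave the residue unwashed.

Once I see it dissolve in about 0.75 mL of dry acetonitrile, I will add 0.39 mmol of amidite in enough dry solvent to make about 3 mL. After 10 minutes at room temperature, it gets 0.90 mmol of tert-butyl hydroperoxide for half an hour. I will follow the advice for the whole batch.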